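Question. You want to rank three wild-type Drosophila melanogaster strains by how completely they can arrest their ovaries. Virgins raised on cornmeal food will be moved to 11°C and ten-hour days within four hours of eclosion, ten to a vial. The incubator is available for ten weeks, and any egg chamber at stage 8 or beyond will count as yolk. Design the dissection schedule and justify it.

Model answer. The treatment is continuous, so choosing a date means assuming something about how its effect lasts. Living systems often respond less as exposure goes on, probably because they adapt. In infected cell cultures, for example, a drug that neutralises acidic compartments can leave final virus yield normal when present throughout, yet cut it sharply when newly added during replication, possibly because cells compensate given time.

Here the lasting treatment is cold with short days. Dissecting only at week ten could catch ovaries that have resumed work, understating arrest and perhaps misranking the strains.

The earliest date is no safer, which has to be known about these flies. In a standard strain, roughly half have yolk within one to two weeks, under a tenth near three weeks, and about half again by six to nine weeks without rewarming. The early yolk is probably resorbed.

Deep arrest is therefore a temporary window, which I would locate in each strain. I would dissect at weeks 0, 1, 2, 3, 4, 6 and 9, using at least four independent vials each time, and rank the strains by their lowest yolk incidence, with confidence intervals.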